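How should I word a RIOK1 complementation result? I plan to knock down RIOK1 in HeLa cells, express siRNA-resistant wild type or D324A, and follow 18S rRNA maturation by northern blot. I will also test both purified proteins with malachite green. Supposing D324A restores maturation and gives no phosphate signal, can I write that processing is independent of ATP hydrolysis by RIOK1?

That would go too far. D324A probably still splits ATP: on matured 40S subunits, its active-site density fits ADP and a phospho-aspartate. Malachite green can miss one cleavage whose products stay bound, and one per particle might suffice.

Run a single-turnover time course with alpha-labelled ATP on wild type, D324A and a binding-deficient control, with and without particles. Denature samples to count all ADP. If D324A exceeds the control, first try comparing buffer, ATP and non-hydrolysable AMP-PNP on stalled particles. With rescue alone, write "D324A supports 18S maturation" and stop there.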